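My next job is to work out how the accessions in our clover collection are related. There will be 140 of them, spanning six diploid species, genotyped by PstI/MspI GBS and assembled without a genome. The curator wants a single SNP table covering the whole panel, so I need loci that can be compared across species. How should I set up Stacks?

The mix of species makes me wary. In a diverse plant panel, cstacks can overlook most shared tags, even with this digest, and I could mistake that for divergence.

I'll pool accession-labelled consensus sequences into a dummy FASTQ and merge them through ustacks -m 1. After a 50% presence filter, I'll self-blast the tags and keep one per cluster at 98% identity or higher, since near-copies hide SNPs during alignment.

To see whether clover is affected, I'll also try cstacks, identically filtered, on deep and divergent accessions. The ustacks route will be my default.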